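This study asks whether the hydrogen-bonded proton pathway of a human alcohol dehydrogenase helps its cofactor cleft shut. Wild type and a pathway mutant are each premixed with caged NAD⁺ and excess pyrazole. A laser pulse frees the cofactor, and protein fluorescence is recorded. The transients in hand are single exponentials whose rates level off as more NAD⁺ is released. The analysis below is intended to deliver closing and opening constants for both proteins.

Rationale. Photorelease removes the mixing delay, but pyrazole still has to deprotonate and bond to NAD⁺ after binding. If the mutation slows this first-order process, it can set the plateau at any pyrazole concentration while leaving the transients perfectly exponential.

Primary comparison. Both proteins will also be flashed with trifluoroethanol (deprotonation without an adduct) and caprate (already an anion). For each trap L, we will vary its concentration and that of released cofactor A, then fit:

k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L])

A large mutant deficit in k_lim and k_lim/K_A confined to one trap will be attributed to that trap's chemistry.

Estimation. Fluorescence curves from the fastest trap will be fitted together by numerical integration of cofactor binding, closure, trap binding and subsequent chemistry, with a separate brightness for each enzyme species.

Acceptance. A step occurring before the trap binds cannot depend on which trap is present. Models needing very different closure constants across traps will be rejected. The report will state that this binding order is assumed and that trapping may remain partly limiting.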